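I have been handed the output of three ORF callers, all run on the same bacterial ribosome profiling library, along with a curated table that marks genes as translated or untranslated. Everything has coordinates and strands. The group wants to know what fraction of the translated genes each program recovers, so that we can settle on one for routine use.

First I need to decide what "recovers" means, because that choice could decide the ranking. Joining the tables on stop codon is tempting. But on bacterial data some callers, notably Ribo-TISH, mostly report short pieces nested within genes, and any in-frame piece ends at its gene's stop. I would be giving full credit for the last few codons.

So I will require one same-strand prediction to cover 70% of the gene, and the gene to cover 70% of that prediction. With coding-region coordinates, that is:

`bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`

Dividing by the number of translated genes gives sensitivity. Since 70% is only a convention, I will also report `-f 0.01` and `-f 0.9`. A caller with the right lengths should barely move, whereas a fragmenting one can look roughly ten times better at 1% than at 70%. If I see a steep fall, I will open the genes that pass only at 1% in a browser.

Finally, I will score the untranslated genes by the same rule. The fraction left unmatched is specificity, which will expose a program that calls nearly everything.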